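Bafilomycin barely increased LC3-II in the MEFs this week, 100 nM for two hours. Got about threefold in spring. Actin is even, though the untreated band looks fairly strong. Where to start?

Start with the strong untreated band. My best bet is that baseline LC3-II has risen and squeezed your fold change. In order, I'd consider these causes.

1. The cells are stressed. Overconfluence, spent medium, late passage or a new serum lot can all raise LC3-II. Use early-passage cells at 60 to 70% confluence, fed the evening before, and test for mycoplasma.
2. The blot is saturated. A strong band leaves little room to show an increase. Try a shorter exposure, then load 5, 10 and 20 µg to find the linear range.
3. The bafilomycin has weakened. This wouldn't explain the baseline, but it is worth checking if the stock has been thawed repeatedly since spring. Use a fresh aliquot and store single-use portions at −20 °C in the dark.

The quickest check is to rerun this week's lysates at lower loading, beside the spring ones if you kept them. If the difference reappears, it was the blot.

Otherwise, treat current and freshly thawed MEFs with vehicle, old bafilomycin, fresh bafilomycin or 50 µM chloroquine for two hours, and blot for LC3 and p62. If only the old stock fails, replace it. If only the fresh cells respond, switch to them, particularly if high p62 suggests the current ones clear autophagosomes poorly. If every response is weak, extend to four hours and add an EBSS starvation pair, with and without bafilomycin, to drive flux.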